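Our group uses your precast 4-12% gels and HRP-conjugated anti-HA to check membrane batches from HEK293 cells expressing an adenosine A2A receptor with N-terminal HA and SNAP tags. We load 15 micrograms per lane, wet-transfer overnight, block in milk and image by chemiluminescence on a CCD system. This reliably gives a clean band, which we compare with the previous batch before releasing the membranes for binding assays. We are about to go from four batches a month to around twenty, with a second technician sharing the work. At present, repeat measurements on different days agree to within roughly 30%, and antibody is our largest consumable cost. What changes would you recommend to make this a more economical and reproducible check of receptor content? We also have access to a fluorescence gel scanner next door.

I would replace the routine western with fluorescent SNAP labelling and read the gels on the scanner next door. Your receptor already carries the tag, which binds one dye molecule covalently, so you can drop the antibody cost along with the variability from transfer and chemiluminescence. You also get results the same day.

- Incubate a sample of each batch with a substrate suited to the scanner, such as SNAP-Surface Alexa Fluor 647. Start with 2 micromolar dye and 1 mM DTT for 30 to 60 minutes at 37 °C in the dark. Check once that more dye or time adds no signal, and that mild detergent doesn't either, since sealed vesicles can hide the tag.
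- Add sample buffer without boiling and load 5 to 15 micrograms in duplicate on your current gels. Run the free dye off the bottom and scan at fixed settings below saturation. Leave a gap beside prestained ladders, which can fluoresce strongly.
- Stain with Coomassie after scanning and normalise the receptor signal to total lane protein, summing mature and immature bands if both appear.
- Freeze single-use aliquots of one good batch at minus 80 °C and include it in every run. Comparing each batch with the previous one lets errors accumulate and hides gradual drift.

Before switching, run a dilution series to establish the linear range, with untransfected membranes as a blank. Then have both technicians measure five or six existing batches on different days from one written protocol, and compare with your western and binding results. Agreement between repeats within 10 to 15% is a reasonable target, but set release limits from the variation you actually see.

Compare band patterns too. If your tags follow a signal peptide, anti-HA could give a clean immature band while missing mature, glycosylated receptor, though your construct and antibody may be unaffected. If SNAP reveals an extra, slower band, treat cells with about 6 micromolar tunicamycin during expression, which should replace a mature band with a faster one.

SNAP labelling measures tagged protein, including receptor that cannot bind ligand, so keep an occasional saturation binding measurement of Bmax, particularly for borderline batches.

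If scanner access proves awkward, keep the western, changing to anti-SNAP if anti-HA misses a receptor band. Use the fixed reference and total protein normalisation, group batches into one weekly run, and titrate down the antibody concentration and volume.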